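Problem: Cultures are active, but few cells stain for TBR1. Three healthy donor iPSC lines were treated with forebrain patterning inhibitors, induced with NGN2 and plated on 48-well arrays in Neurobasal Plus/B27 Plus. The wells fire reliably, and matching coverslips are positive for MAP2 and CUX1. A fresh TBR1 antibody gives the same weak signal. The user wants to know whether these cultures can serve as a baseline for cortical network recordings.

Regional identity is still adjustable just after NGN2 induction. Plus medium at this stage lowers TBR1 and raises posterior genes such as HOXA1, even in patterned cells. Retinoids in the supplement may be responsible, but this is unproven. Neither firing nor CUX1 rules out the shift, since unpatterned NGN2 neurons show both.

Start a new batch and **withhold Plus until a week after replating**.

1. Complete patterning before adding doxycycline. Use 500 nM LDN193189, 1 µM PD0325901 and 1 µM IWP2 for one day in E6 and five in N2B27. Four days yields PAX6 RNA, but strong protein needs six. Do not substitute XAV939, which lets neural crest through.
2. Verify that PAX6 and FOXG1 are present and SOX10 is scarce. Wash, and induce for two days with 2 µg/mL doxycycline.
3. Prepare standard Neurobasal with B27 without vitamin A, maturation additives, doxycycline, 10 µM Y-27632 and 500 nM RO4929097. Use it to replate 30,000 cells per well, spotted with dilute Matrigel on PEI-coated electrodes.
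4. Renew 70% of this medium after two days.
5. At five days, treat for one hour with 1 µg/mL mitomycin C. Follow with a complete change to retinoid-free medium containing 100 nM RO4929097.
6. At seven days, move to Neurobasal Plus/B27 Plus, and renew half every four to five days. From this age, it boosts firing with little change in gene expression.

The fix has worked if, two weeks after replating, around 80% of cells are positive for FOXG1 and for TBR1, and HOXA1 and PRPH are low. Astrocyte-free cultures begin firing near day 17 and peak near day 40. Allow seven weeks for bursting.

Support comes from one laboratory and is firmer for telencephalic than for strictly cortical identity. Confirm the diagnosis in your donors by comparing markers after immediate, delayed and no Plus exposure.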